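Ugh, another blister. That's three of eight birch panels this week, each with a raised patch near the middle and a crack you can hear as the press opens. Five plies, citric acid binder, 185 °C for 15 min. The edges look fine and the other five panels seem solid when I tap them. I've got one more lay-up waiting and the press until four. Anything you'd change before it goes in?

Yes, dry the plies again and open the press much more slowly. A central blister that cracks on opening is almost certainly trapped steam. The edges can vent, but the middle can't, and the curing reaction adds water of its own.

1. If the sheets still separate, give them 45 to 60 minutes at 70 to 80 °C, spaced apart, ideally until their weight levels off. Aim for about 2 to 4% moisture, and keep any heavily coated sheet out of the core.

2. Stay at 185 °C, but allow about 20 minutes so that the centre is stronger when you release it. Ease the pressure off briefly after two or three minutes to let steam out before the bond sets.

3. At the end, bring the pressure down in steps over three minutes, pausing for another minute at bare contact. Cool the panel flat under a weight.

If time is short, cut back the drying and keep the slow release. Should this one blister too, cool the next to below 100 °C under pressure, and check with a thermocouple in an offcut stack that the core is getting hot enough to cure. If you coat both mating faces, also try a panel with just one coated face per joint. With citric acid alone, two coated faces can delaminate, though that is less certain for birch than for poplar.

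Before you rely on the five good panels, saw one through the middle, because tapping can miss a weak bond.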